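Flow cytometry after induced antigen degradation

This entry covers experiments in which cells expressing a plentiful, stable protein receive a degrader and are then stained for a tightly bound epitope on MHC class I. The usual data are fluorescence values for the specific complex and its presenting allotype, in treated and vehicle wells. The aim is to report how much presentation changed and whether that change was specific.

1. Treat the presenting allotype's total as an outcome. Peptide can limit surface class I, so degrading one abundant antigen may increase it.
2. Stain a non-presenting allotype, because general upregulation should raise that too.
3. Give antigen-free cells degrader and vehicle to expose antigen-independent effects.
4. Accept a rise confined to the presenting allotype in expressing cells as support for increased peptide supply. Evidence is limited, so check each line.
5. Report background-subtracted epitope signal and totals separately, because dividing by a rising total hides part of the induction.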